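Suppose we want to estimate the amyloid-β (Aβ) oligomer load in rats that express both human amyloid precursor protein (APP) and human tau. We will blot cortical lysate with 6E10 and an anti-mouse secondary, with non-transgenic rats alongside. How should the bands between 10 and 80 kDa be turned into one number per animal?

A band's intensity is Aβ signal plus anything else detected at that size. Subtracting non-transgenic signal removes only shared background. In PS19 mouse hippocampus, which has human tau but no human APP, 6E10 blots show a band near 55 kDa, so check for one in rats. Tau binding is the likely cause, though the secondary could be detecting the animal's IgG. Either would inflate your sum. Therefore, measure bands individually and sum without that one. Add it only after running tau-only and secondary-only controls and identifying it with an end-specific Aβ antibody.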